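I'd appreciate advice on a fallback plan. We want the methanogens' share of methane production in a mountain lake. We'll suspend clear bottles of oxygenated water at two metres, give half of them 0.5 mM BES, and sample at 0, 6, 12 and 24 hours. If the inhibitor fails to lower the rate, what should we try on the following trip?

Before calling that a failure, consider that your design equates everything a compound does with the loss of one activity. Compounds often disturb adjacent processes, and when those influence the outcome, the estimate absorbs them. Endocytosis inhibitors are an example. Besides hindering entry into cells, they can reduce how many DNA nanostructures attach, by an unknown mechanism, so the entry pathway gets blamed for both losses.

For you, the difference equals the methanogenesis removed minus any extra methane from other organisms. That extra would pull your estimate towards zero, or below it.

BES can cause just such an increase in oxygenated lake water, sometimes a many-fold one, with methanogen activity undetectable. Photosynthetic bacteria are suspected, though the evidence is thin. A flat result would show neither that BES failed nor that methanogens were idle.

On the following trip, collect DNA and RNA from unamended bottles at 0 and 24 hours, and measure mcrA and methanogen 16S rRNA genes and transcripts. Add dark bottles with and without BES, which should help reveal any dependence on light. If sensitive assays find no methanogens, argue for a minor contribution. Otherwise, leave their share open and report the net BES effect.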